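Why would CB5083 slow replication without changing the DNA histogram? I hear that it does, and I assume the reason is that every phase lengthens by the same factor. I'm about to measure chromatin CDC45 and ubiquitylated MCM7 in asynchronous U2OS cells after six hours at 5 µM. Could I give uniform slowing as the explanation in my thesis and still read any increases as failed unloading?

You can state the effect firmly: synthesis drops, S phase is strongly delayed, and the six-hour histogram looks normal. The reason is unsettled. All phases may slow together, but a block acting mainly on DNA synthesis and entry into mitosis could give the same picture, so offer yours as one possibility.

Both of your markers will increase, as failed unloading predicts. However, some of that CDC45 is likely to sit at stalled forks.

The experiment is the same under either explanation. Expose cells to 10 µM EdU for 20–30 minutes, wash, and start inhibitor or vehicle. Take samples then, six hours later, and at about eight hours. For undivided cells carrying the label, compare the change in (mean DNA signal − G1 peak)/(G2 peak − G1 peak). Expect controls to complete S while treated cells linger in its early to middle part. In other dishes, give EdU during the last 20 minutes and stain for phospho-histone H3, expecting weaker incorporation and fewer mitoses.

In the thesis, show these measurements next to the blots and describe the retention as occurring in cells with delayed replication.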